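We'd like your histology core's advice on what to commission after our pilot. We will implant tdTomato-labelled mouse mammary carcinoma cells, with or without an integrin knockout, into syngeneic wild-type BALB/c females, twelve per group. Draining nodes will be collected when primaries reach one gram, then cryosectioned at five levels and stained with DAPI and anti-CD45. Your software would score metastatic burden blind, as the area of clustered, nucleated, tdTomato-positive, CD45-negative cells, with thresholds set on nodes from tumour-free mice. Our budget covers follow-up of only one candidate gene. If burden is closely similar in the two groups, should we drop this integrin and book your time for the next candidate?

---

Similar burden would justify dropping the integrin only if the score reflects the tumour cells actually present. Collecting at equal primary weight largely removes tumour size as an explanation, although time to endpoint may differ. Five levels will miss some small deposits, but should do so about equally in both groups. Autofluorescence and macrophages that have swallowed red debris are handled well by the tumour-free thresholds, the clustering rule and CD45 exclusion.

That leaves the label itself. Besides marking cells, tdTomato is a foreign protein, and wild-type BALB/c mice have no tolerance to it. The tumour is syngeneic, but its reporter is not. These mice can therefore make antibodies against tdTomato while it drains into the node for weeks. Where would the resulting immune complexes go? Follicular dendritic cells retain such complexes intact, so the protein could stay fluorescent. Those cells are nucleated, CD45-negative and joined in networks, which meets every scoring criterion. A host tolerant of the reporter would pose less risk.

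Both groups could thus carry similar red area without any metastasis behind it, masking a real knockout effect. Tumour-free nodes never receive tdTomato, so their thresholds cannot correct this.

The integrin should not be dropped on this score. Commission CD21/35 staining for follicular dendritic cells and IgD to outline follicles, keeping the collection at matched tumour weight. Exclude signal that follows those networks, and rescore blind, counting only intact CD45-negative cells with reporter-filled cytoplasm. Book the next candidate only if that corrected burden is measurable and still similar, with a confidence interval excluding a worthwhile effect.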